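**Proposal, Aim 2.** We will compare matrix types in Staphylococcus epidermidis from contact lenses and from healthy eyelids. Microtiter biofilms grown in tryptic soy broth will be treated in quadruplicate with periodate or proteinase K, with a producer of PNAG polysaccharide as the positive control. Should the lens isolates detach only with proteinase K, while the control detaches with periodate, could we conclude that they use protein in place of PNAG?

**Review.** The words "in place of" rest on a negative result from a treatment that need not dismantle its target. Failure to bring a structure down shows that a component is dispensable only if that component was really put out of action. Success in a different sample doesn't establish this, and neither does finding a second essential component.

Here, periodate may leave PNAG still functioning, probably because ring opening stops short of backbone cleavage. The control can detach while other PNAG-dependent biofilms hold firm. Mixed matrices would then be scored as protein alone, and the aim would report a substitution that never occurred.

The proposed outcome therefore does not establish PNAG independence. It supports only "protein contributes; PNAG undetermined, possibly mixed". To say more, add wells given the PNAG-degrading enzyme dispersin B (20 µg/ml, 30 minutes, 30°C), with matched buffer, and run an anti-PNAG dot blot. Reports of periodate resistance are inconsistent, with some labs finding none, so compare the two treatments directly in both groups of isolates. Classify biofilms removed by both enzymes as mixed, and reserve "PNAG-independent" for protease-sensitive ones that resist dispersin B and are negative on the blot.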